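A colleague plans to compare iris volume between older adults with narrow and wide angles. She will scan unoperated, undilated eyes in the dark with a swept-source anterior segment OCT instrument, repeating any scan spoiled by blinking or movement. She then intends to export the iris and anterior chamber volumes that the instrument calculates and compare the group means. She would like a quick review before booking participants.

The volumes would go straight from the instrument into the analysis without anyone looking at the outlines. A clear scan does not guarantee a complete iris. On the CASIA SS-1000 with software V.7J.8, the automatic outline misses the root on nearly every slice and the pupil margin on about half or more, in both narrow and wide angles. Iris volume averages 7-10% below expert tracing, while chamber volume is only about 1% high. The shortfall varies widely between eyes, so adding a constant gives only a rough estimate.

Why would a good image be outlined short? My guess is that pigment dims the light until the borders are hard to detect, though a different boundary rule in the software would fit as well, and readers may draw the faint root generously.

If she has that instrument and version, she should do the following.

1. Open all 128 radial slices of each eye in the built-in editor.
2. Extend the iris to its junction with the ciliary body and to the pupil margin.
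3. Move the angle recess, which tends to land on the ciliary body, to the apex of the angle.
4. Repair any stray posterior iris or anterior lens boundary.
5. Recompute both volumes. A second reader can review the slices if one is available.

With another system, she should suspect similar omissions and inspect the root and margin. Two readers should independently correct about 10 eyes spanning both groups, then compare the change in iris volume with their own disagreement. A change that matters to her comparison and clearly exceeds that disagreement calls for full correction. If the readers differ by as much as they correct, she should report iris volume as uncertain.

I would approve the scanning and hold the group comparison until the outlines have been dealt with in this way.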